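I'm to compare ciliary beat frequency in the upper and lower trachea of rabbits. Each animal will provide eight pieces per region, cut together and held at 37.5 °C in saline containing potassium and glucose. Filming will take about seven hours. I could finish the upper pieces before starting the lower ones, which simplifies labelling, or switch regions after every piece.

In the first arrangement, one group spends much longer outside the body than the other. Surviving tissue doesn't necessarily hold its initial rate, and any gradual change gets added to the difference between groups measured in succession. I could publish an anatomical gradient that really reflects my queue.

The mouse gives me grounds for suspicion. Its freshly dissected trachea sustains beat frequency for twelve hours at 37.5 °C in only 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, without added calcium, magnesium or buffer. However, frequency gains roughly a third with the glucose and declines without it. If rabbits behave similarly, my lower pieces would look falsely fast. Since the cause is unknown, I can't assume either the direction or the size.

I'll switch regions after every piece, randomise which leads each pair, and analyse differences within pairs. Beforehand, I'll follow pieces from a single region for seven hours, in our bath and in L-15 with 10% fetal bovine serum, which should tell me whether rabbit tissue lasts and how far its rate moves.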